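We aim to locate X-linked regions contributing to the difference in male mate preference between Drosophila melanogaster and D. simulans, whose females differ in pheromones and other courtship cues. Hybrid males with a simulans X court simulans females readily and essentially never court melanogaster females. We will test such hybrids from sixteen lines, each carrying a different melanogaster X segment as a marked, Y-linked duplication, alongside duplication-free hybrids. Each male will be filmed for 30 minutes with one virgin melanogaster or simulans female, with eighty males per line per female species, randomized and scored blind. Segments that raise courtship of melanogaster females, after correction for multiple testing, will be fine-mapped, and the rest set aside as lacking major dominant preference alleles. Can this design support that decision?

For a hit to mean something, the extra courtship has to come from the segment. Randomization and blind scoring handle observer and session effects, duplication-free hybrids give the baseline, and simulans females help reveal males that are simply sluggish or overeager. Eighty males is enough to distinguish, say, 20% courting from essentially none, even with sixteen comparisons. The simulans X is still present, so recessive alleles are hidden, but you've limited the claim to dominant ones.

Setting a segment aside asks for more, though. A major allele, acting alone, has to lift courtship of melanogaster females off zero. Would it? Those females differ in several cues, and "essentially never" doesn't tell us how far below the courtship threshold these males sit. Suppose one segment abolishes aversion to the melanogaster pheromone 7,11-heptacosadiene, but another cue is still enough to cause rejection. That is just the sort of allele you want, yet its line would score zero, however many males you filmed.

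Could the simulans trials rescue it? They might catch a lost attraction to simulans cues, but a male that has lost an aversion would court those females as usual. So he could look like the control with both species. And nothing described shows that any single segment can overcome all the barriers together.

What's missing is a female that presents one barrier, at a strength where a change can show. I'd therefore add simulans females perfumed with 7,11-heptacosadiene, at a dose that roughly halves courtship by duplication-free hybrids, and sham-treat your existing simulans group for comparison. Then fine-map segments that either weaken that suppression or raise courtship of melanogaster females. Since other cues remain untested on their own, record the rest as insufficient alone to shift these responses, without concluding that they lack major dominant preference alleles.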